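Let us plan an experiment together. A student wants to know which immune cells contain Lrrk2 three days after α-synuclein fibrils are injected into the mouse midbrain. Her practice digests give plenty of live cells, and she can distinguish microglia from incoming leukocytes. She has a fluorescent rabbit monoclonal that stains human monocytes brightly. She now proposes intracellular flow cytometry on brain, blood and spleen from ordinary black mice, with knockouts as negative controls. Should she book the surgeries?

Mouse macrophages contain only around one-fifth of the LRRK2 found in human macrophages, at least in culture. Background fluorescence does not shrink to match. Her antibody could bind mouse protein perfectly well and still give overlapping wild-type and knockout peaks, so shopping for clones may get her nowhere.

The decision that matters comes when she orders animals. Alongside the knockouts, she should buy BAC transgenics expressing extra unmutated mouse Lrrk2 under its native promoter, stock 012466 at JAX. Their macrophages approach human levels. A few nontransgenic littermates let her test endogenous detection too.

The evidence here is narrow, so she first titrates c41-2 on spleen and confirms that transgenic myeloid cells separate from knockout cells. Then she books surgery. In brain, she gates CD11b-positive, Ly6G-negative cells into CD45-low microglia and CD45-high infiltrates, keeping both Ly6C subsets. Each population's signal is its transgenic median minus its knockout median.

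She should expect signal in infiltrates and little in microglia. Her figure legend must say overexpression, because these cells may behave differently. Native levels call for an immunoblot.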